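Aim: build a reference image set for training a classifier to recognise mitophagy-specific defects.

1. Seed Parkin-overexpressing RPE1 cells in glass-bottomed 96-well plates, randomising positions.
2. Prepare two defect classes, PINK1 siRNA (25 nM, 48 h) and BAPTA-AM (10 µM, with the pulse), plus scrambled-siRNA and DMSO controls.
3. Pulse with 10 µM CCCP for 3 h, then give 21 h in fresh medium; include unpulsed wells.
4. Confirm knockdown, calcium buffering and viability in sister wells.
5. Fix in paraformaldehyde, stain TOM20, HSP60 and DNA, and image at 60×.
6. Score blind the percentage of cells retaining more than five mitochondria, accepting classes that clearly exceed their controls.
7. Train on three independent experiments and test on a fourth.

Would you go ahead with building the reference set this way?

A classifier learns whatever our labels mean, so we should ask whether each class really represents a mitophagy-specific defect. PINK1 knockdown fits well. PINK1 recruits and activates Parkin on depolarised mitochondria, and losing it leaves bulk autophagy largely intact. Overexpressed Parkin might compensate for partial knockdown, but our comparison with scrambled siRNA would reveal that.

Could the assay itself mislead us? CCCP is reversible, so mitochondria may recover after the pulse and clearance may be incomplete. If controls retained too many, though, the classes would fail our acceptance rule, so we would notice. TOM20 can be removed by the proteasome without mitophagy, but matrix HSP60 covers that. Viability checks address dying cells, and unpulsed wells show the starting mitochondrial content.

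BAPTA-AM is harder to defend. Buffering cytosolic calcium can suppress autophagosome formation generally and interfere with the fusion events that deliver cargo to lysosomes. It can also alter mitochondrial fission. Treated cells could therefore retain mitochondria because their general degradation machinery was impaired during the pulse, when mitochondria were marked for removal. Confirming calcium buffering and viability tells us that the compound worked and the cells survived, but nothing about selectivity.

Our scoring cannot separate these explanations, because both a general autophagy block and a selective mitophagy block leave mitochondria behind. The fourth experiment would not help either, since it carries the same labels. We could get excellent test accuracy from a classifier that has learned to call general autophagy failure mitophagy-specific.

I would make one change before building the set: we admit a class as specific only if it also preserves starvation-induced autophagic flux, measured in sister wells by LC3-II with and without bafilomycin under matching treatment conditions. Any class that fails becomes a non-specific comparison class. I expect PINK1 knockdown to pass and BAPTA-AM probably to fail. I am confident that the present checks cannot establish specificity, and moderately confident that the risk of mislabelling BAPTA-AM is real at this dose.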